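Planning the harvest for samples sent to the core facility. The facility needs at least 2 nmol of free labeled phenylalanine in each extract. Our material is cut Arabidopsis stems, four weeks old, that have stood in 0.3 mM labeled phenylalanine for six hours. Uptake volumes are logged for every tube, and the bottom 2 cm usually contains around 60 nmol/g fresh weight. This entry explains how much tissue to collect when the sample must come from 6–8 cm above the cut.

1. Divide the basal concentration by 20–30, giving 2–3 nmol/g. The lignifying base apparently captures most arriving phenylalanine, although native pools are uniform.
2. Divide the required amount by the lower estimate: 2 nmol needs 1 g, plus extra for extraction losses.
3. Do not shrink that harvest using uptake minus assumed consumption. Feeding seems to accelerate consumption, and the subtraction can overstate upper pools a hundredfold.
4. Assay consecutive 2 cm segments before sowing the full batch, because the ratio rests on limited evidence.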